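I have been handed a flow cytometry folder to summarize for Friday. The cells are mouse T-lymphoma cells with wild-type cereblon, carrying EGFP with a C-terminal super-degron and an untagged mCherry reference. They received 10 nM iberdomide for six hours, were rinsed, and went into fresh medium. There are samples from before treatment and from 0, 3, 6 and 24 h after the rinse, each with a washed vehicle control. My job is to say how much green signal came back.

Can I read an increase after the rinse as ordinary recovery? I would hesitate if these cells had seen 100 nM or more. At those concentrations, the reporter comes up at 3 h and sinks again by 6 h, and washing a second time does not prevent it. I would also be careful with human or cereblon-humanized cells, which can respond to far less drug.

This run used 10 nM in mouse cells with their normal cereblon. That exposure removes tagged EGFP quickly and lets it return and stay, so I see no reason to request another titration or a different wash.

I will do the standard analysis. I will gate on mCherry-positive cells, take geometric means, subtract background from EGFP and divide by mCherry. Then I will divide by the vehicle ratio for the same time and plot all the points. A plateau somewhat short of baseline would be normal for this system. Friday's summary will simply give the percentage regained at each time.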